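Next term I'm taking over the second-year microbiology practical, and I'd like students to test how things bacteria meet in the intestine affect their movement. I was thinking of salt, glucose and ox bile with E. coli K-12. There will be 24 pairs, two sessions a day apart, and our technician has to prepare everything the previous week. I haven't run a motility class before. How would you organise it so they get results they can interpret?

I'd give each pair four soft agar plates: plain, 0.3 M extra NaCl, 0.5% glucose and 0.5% ox bile. They inoculate in session one, then measure halos and pool results in session two.

- Have the technician autoclave bottles of 1% tryptone, 0.5% NaCl and 0.3% agar, with sterile glucose added after melting. Three litres makes 120 plates, including spares. Pouring the day before is best. Otherwise, refrigerate plates upright in sealed bags and warm before class.
- Use a confirmed motile K-12, such as RP437 or a tested MG1655 stock, because cloning strains often swim poorly. Students stab it and a nonmotile fliC mutant halfway into each plate, 4 cm apart.
- Rehearse with stored plates and the real interval. Good swimmers can fill a dish overnight at 30 °C, so try 22 to 25 °C, aiming for 30 to 40 mm control halos.
- Bile salts can soften 0.3% agar, so check in rehearsal whether your ox bile does. If identical small beads sink further than in plain plates, try 0.35 to 0.45% agar with bile to match firmness.
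- Grow a class set of matching broths and read their turbidity, so students can consider whether small halos reflect poor growth.

Have students plot each diameter as a percentage of their own control. Expect smaller halos with salt and usually glucose, which represses flagellar genes, and leave bile as the open question, asking whether a wider halo would mean better swimming or a weaker gel.

Label the trays "Do not invert", since soft agar slides out, and keep your rehearsal photographs for anyone whose plates fail.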